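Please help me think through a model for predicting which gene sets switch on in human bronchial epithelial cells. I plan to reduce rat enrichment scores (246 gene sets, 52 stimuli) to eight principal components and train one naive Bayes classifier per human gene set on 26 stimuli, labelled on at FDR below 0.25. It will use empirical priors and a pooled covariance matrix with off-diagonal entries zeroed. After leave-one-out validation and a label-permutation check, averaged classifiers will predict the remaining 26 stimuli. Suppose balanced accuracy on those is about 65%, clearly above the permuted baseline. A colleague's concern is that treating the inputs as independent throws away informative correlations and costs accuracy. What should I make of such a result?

Your colleague's concern would have real force if you fed in the 246 raw scores, because overlapping gene sets are strongly correlated. But the PCA step does more than shrink the input. It turns those shared patterns into components that are uncorrelated across the stimuli used to fit it, so much of the correlation is already built into your features.

Zeroing the off-diagonal entries is not entirely free, since components that are uncorrelated overall can still correlate within the on and off classes or within your training subset. To cost much accuracy, those residual correlations would have to be both strong and estimable. You would be fitting 28 extra covariances from 26 stimuli, each with a rough sampling error of 0.2 on the correlation scale. The added noise would probably cancel or exceed the gain.

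The empirical priors also have a side effect. For gene sets that are rarely on, they push predictions towards off, lowering sensitivity and often balanced accuracy. That could cost you some points, but it cannot manufacture success, because always predicting off scores 50%.

Finally, fitting PCA to all 52 rat profiles lets the test stimuli influence the axes. No human test labels enter that step, and the rat data are legitimately available at prediction time, so any advantage should be small and your permuted baseline shares the same axes.

I would take the 65% as real, modest evidence that rat responses predict human gene set activation for held-out stimuli of this kind. It is an overall figure and does not validate every individual classifier. The diagonal covariance is a sensible choice and is unlikely to be what limits performance, given only 26 training stimuli, noisy labels and true species differences. You could compare a shrinkage covariance within the training data to satisfy your colleague, but I would expect little change.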